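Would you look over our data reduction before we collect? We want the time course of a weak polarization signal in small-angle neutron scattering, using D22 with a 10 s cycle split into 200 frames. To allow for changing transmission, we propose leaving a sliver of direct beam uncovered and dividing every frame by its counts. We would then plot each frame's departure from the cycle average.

Cover that sliver. The crossed-wire detector can itself make leaked beam oscillate by almost a part per thousand, so dividing by an unchecked spot can imprint a false time course everywhere. The modulation also outlasts removal of the average and probably reaches low Q.

Collect a blank with matching microwave cycle, trigger, frames, geometry, beamstop and statistics. Scale both alike, subtract their own cycle averages, then take sample minus blank frame by frame. Background fitting has not been shown to be worse, but this is a serviceable default, so plot that difference.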